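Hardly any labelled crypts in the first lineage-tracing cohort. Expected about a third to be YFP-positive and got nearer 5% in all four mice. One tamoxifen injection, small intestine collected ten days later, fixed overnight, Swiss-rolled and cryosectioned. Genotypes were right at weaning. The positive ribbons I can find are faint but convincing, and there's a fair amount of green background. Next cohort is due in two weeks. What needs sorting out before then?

Sort out detection first. Faint ribbons against green background suggest you're missing labelled crypts, since native YFP is dim and overnight fixation weakens it while raising autofluorescence. You can test this on your existing blocks this week.

1. Stain spare sections with an anti-GFP antibody, which recognises YFP. Chicken polyclonal at 1:500 to 1:1000 overnight at 4°C is a good start, with a far-red secondary to avoid the background. Include Cre-negative tissue if you have it. If labelling approaches a third, you've found the problem and rescued this cohort. Next time, fix in fresh 4% PFA for 2 to 4 hours at 4°C, cryoprotect in 30% sucrose overnight and stain routinely.

2. If staining gives bright ribbons but still only 5%, suspect the tamoxifen. Make it fresh at 20 mg/ml in corn oil, shaking at 37°C in the dark until no crystals remain. A usual dose is 75 to 100 mg/kg intraperitoneally. Dosing on three consecutive days should raise labelling, if your animal protocol allows it and you can accept a broader pulse.

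3. Check that a third is realistic for your driver, reporter and region. Lgr5-EGFP-IRES-CreERT2, for example, is mosaic, and labelling usually falls distally, so score each region separately using well-oriented crypts. With that line, anti-GFP also detects the driver's EGFP, so count ribbons extending onto villi.

If you have spare mice, inject a pilot pair with fresh tamoxifen now, comparing one dose with three, and collect about five days after the last. That gives you an answer before the cohort is due.

Should labelling stay low, re-genotype for both alleles and consider crossing to Ai14 tdTomato for later cohorts, as it's much brighter and recombines more readily, though it needs an uninduced control for leakiness.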